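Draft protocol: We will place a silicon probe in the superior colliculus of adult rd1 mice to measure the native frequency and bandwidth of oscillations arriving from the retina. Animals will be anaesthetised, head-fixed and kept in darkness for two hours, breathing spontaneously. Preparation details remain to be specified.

Comments: Every recording depends on a substance that reaches the circuit under study. Such aids can change the very activity being measured. Antibody used to mark secretion from endothelial cells, for instance, traps the cargo at its exit.

Here the anaesthetic could make the rhythm seem too slow and regular. At the cornea, urethane gives 7–8 Hz with a width near 1 Hz, whereas ketamine/xylazine gives 10–15 Hz, like isolated retina, with a width near 5 Hz. The data are few and the cause unknown, and the colliculus needs checking.

1. Induce with intraperitoneal ketamine (87.5 mg/kg) and xylazine (10 mg/kg), omitting benzodiazepines.
2. Supplement with 10% ketamine doses before an hour elapses.
3. Record from the cornea simultaneously, and see whether the peaks agree.
4. Run a few urethane mice separately to test for a collicular shift, and never pool the groups.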